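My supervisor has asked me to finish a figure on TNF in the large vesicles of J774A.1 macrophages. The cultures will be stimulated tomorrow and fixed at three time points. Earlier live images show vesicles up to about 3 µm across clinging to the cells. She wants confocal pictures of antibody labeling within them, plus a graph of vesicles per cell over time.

That graph depends on how many vesicles survive my handling. Even after 45 minutes in 4% paraformaldehyde at 37 °C, they can lift off in 0.01% SDS plus 0.004% Triton X-100. That rules out our everyday 0.1% Triton buffer, which could flatten the whole time course.

I need 0.0015% SDS and 0.0006% Triton. From 0.1% stocks, that means 150 µL of SDS and 60 µL of Triton in 9.79 mL of PBS. Each coverslip gets 8 minutes at room temperature and a single careful wash. I must also make fresh blocking, antibody and wash solutions, since our shared ones contain detergent.

What can I then claim? Roughly half the vesicles may be gone by imaging, so the legend must say that the plotted values understate the original numbers. That loss is only loosely established, and I should measure mine. At each time point, I will take transmitted-light counts per cell after fixation and after staining, then divide the second by the first. If a coverslip looks empty, I will investigate stripping before blaming low secretion.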